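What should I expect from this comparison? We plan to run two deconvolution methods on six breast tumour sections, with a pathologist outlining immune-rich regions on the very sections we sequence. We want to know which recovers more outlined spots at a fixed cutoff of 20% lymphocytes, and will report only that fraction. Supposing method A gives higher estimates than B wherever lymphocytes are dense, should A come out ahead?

Best answer: Mismatch between serial sections is the usual concern, but your outlines and expression share one section.

Your reference does record only what someone chose to mark. That distorts a benchmark when everything unmarked counts as negative, because real discoveries become errors. Pathologists can omit whole infiltrates, and a method that finds them then loses precision.

For that to happen, unmarked spots must affect the score. Yours uses only outlined spots, and the cutoff is fixed, so predictions elsewhere change neither numerator nor denominator. Infiltrates may well be missed, but finding them costs nothing here.

Expect A to match or beat B, with a tie if both clear the cutoff in the same spots. Count the outlined spots above 20%, divide by all outlined spots, and report that as planned.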